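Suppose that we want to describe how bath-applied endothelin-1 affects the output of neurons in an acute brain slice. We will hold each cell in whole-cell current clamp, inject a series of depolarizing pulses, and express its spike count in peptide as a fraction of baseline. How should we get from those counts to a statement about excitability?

The customary approach is to use nanomolar peptide to offset poor penetration and treat every lost spike as inhibition. Its flaw is that a count of zero doesn't reveal what produced it.

A recorded spike needs a viable cell, good electrical access and enough current to cross threshold. Fewer spikes indicate inhibition only while the first two conditions hold. Slices also contain blood vessels, and endothelin-1 is a powerful constrictor, so the bath can act on more than neurons.

In male mouse basolateral amygdala pyramidal neurons, evoked firing is gone at 1 nM and merely reduced at 200 pM. More tentatively, concentrations from 1 nM to 1 µM constrict large vessels and make recordings unstable. Zero could therefore be the top of a real neuronal response, or reflect vascular disturbance or injury. Each explanation is unproven.

Ordinary controls don't close the gap. Vehicle causes no constriction, and an antagonist that prevents both constriction and silence fits either account. The procedure follows from this:

1. Begin where spikes are likely to survive, at 200 pM. Outside that amygdala preparation, verify both the size and direction of the response.
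2. Before and during application, give 500 ms pulses from 0 to 500 pA in increments of 100 pA.
3. Before interpreting more peptide, expose a few fresh slices to 200 pM and then 1 nM. Alongside spikes, follow series resistance for access, resting potential and input resistance for health, and a nearby vessel's diameter for constriction.
4. Challenge silent cells with larger currents or washout to show that they can still fire. Because the peptide binds tightly, unsuccessful washout is insufficient evidence of injury.

If the tissue remains still, the cell remains healthy and lost spikes return, broaden the range. Otherwise, base the conclusion on concentrations at which healthy cells keep firing.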